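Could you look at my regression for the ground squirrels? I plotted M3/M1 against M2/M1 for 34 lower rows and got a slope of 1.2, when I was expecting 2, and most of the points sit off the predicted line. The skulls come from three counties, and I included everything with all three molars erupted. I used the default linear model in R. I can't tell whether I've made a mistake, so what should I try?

Try reduced major axis regression first. R's lm() treats M2/M1 as free of error, so scatter in that ratio flattens the slope, and cascade studies usually use reduced major axis instead. With your ratios as x and y, load the smatr package and run sma(y ~ x, slope.test = 2). For a quick preview, divide 1.2 by cor(x, y), which gives the new slope. A correlation of 0.6 brings it to 2, whereas 0.9 only brings it to 1.33. Look at the confidence intervals for both slope and intercept (predicted to be −1), since ratios within one species often span too little range to pin down a line.

Refitting won't move the points, though, so add abline(-1, 2) and see where they fall. Scatter on both sides is ordinary individual variation plus measurement error. If most sit on one side, you have either a real departure or a consistent measurement problem.

Run the analysis on both crown length and area (length times width), since neither is established as the better measure. Widths can change differently from lengths along the row, so the same teeth may sit above the line by one measure and below it by the other. Then confirm tooth identity, since the lower premolar looks much like a molar in squirrels, and the molars are the last three of the four cheek teeth. Your inclusion rule also admits old animals, whose M1 may be shortened by wear against its neighbours, inflating both ratios. Colour the points by wear and then by county, and refit without the heavily worn rows. If counties cluster, check the species identifications and compare their means. Remeasuring ten rows blind will show how much scatter is your own.

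If the offset survives, it is probably real. Ground squirrels often have large third molars, and the cascade generally predicts species averages better than individual variation. Calculate M2 as a share of total molar size for each animal and report the mean and confidence interval against the predicted one third, along with how far M3 departs from 2 × M2 − M1. With 34 rows, that is more informative than the slope. Give these separately for length and area, and inspect width ratios if they disagree.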